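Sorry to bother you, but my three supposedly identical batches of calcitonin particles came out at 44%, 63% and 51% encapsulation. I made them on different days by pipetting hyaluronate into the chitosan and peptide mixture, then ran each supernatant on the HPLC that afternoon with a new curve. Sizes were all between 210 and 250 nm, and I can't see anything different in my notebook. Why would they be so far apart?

My best bet is that the separation or assay is varying more than the particles are. With a supernatant method, any peptide you lose counts as encapsulated, and any particles left floating can count as free peptide. Similar sizes don't prove similar loading, though. I'd consider these causes, in this order:

1. The separation may be inconsistent, because these soft particles can pellet incompletely and are easily disturbed. Fix the speed, time, temperature and volume withdrawn, starting around 20,000 g for 45 minutes at 4 °C. If a second spin markedly lowers the supernatant's DLS count rate, spin harder or longer.

2. Calcitonin may be sticking to tubes, filters or vials, affecting both the samples and each day's standards. Use low-binding polypropylene, skip filtration, and prepare standards from frozen aliquots of one stock in blank particle supernatant. Include the same QC in every run.

3. The loading may really differ through pH or mixing, which change how the peptide and chitosan compete for hyaluronate. Match the solution pH values to within 0.1 unit, and fix the addition rate, stirring and standing time. Assay the peptide stock too, since weighing small amounts is unreliable.

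First, compare your three calibration slopes and raw sample areas. If the slopes differ by more than about 5%, recalculate everything against one curve. If the results converge, suspect the standards.

Otherwise, make one batch, split it three ways, and spin and assay each portion separately. Alongside, take a known amount of calcitonin in blank supernatant through the same steps. Scatter between portions points to separation or handling, while low control recovery points to peptide loss. If both look good, make three batches on one day with controlled pH and mixing.

If it still varies, dissociate the pellets with acid and high salt and assay them directly, checking recovery with a spike. Pellet plus supernatant should account for roughly 90 to 110% of what you added.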